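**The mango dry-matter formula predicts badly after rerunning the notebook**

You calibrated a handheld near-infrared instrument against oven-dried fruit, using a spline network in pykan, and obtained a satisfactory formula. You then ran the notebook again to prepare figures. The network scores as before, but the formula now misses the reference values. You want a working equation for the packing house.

**Likely cause.** Symbolic conversion can vary even under a fixed seed, probably by amplifying minute arithmetic differences. Switching to one thread or finding a lucky seed is no dependable cure. Look for a saved copy of the earlier formula, as you may be unable to regenerate it.

**Diagnosis.** Execute the unchanged run about six times, with and without restarting the kernel, and keep each formula. On validation fruit, calculate fidelity as 1 − Σ(f − p)²/Σ(p − mean(p))², where f is the formula's output and p is the network's. Steady networks with fluctuating fidelity implicate conversion. Extend this to about ten seeds, repeating at least three, including your worst and your favourite.

**Remedy.** Refresh the cached activations with all calibration spectra just before converting, then jointly refit constants for about 200 steps without the sparsity penalty. Failures can persist, so count and reject fidelities under about 0.5, a rough and lightly tested limit. Choose among the survivors by validation accuracy before using test fruit.

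**Prevention.** Train with Chebyshev edges, which give a formula directly, although it may be longer.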